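Criteria drawn from typical successes exclude the real but atypical ones. That links two things I've been reading. In prime editing, a method for rewriting DNA, designers usually seek helper guides only beside the enzyme's preferred recognition motif. A weakly recognised motif can also serve, so some useful guides never get tested.

The other concerns proton currents in small, fragile tumour immune cells. The currents are tiny, and leak distorts the voltage at which they seem to change direction. Standards borrowed from robust cells would probably reject many good recordings, so identity is better judged by responses to pH and a blocker.

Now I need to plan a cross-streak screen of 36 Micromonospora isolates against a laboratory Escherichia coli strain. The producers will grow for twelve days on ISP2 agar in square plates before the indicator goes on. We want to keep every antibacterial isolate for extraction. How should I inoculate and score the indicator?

I'm about to define a positive, and anything my definition omits will never reach extraction. A clear gap beside the producer would be my preferred motif, or my large, well-behaved current. But Klebsiella pneumoniae on ISP7 can grow next to an active Streptomyces while being inhibited farther away. Unlike the leak, this has no known cause that I could correct for. Whether my organisms do it is only a suspicion, but if so, gap scoring would cost me candidates.

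I won't accept 0 mm alone as inactivity, then. I'll swab long, even streaks at 0.5 McFarland, including on producer-free ISP2 aged twelve days, where growth must be uniform. I'll compare whole streaks and log the boundaries of all reduced or absent growth. Any isolate with a distant zone stays in and gets repeated with fresh inoculum and the stroke reversed. True inhibition should return at about the same distance, while a dwindling inoculum should follow the swab.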